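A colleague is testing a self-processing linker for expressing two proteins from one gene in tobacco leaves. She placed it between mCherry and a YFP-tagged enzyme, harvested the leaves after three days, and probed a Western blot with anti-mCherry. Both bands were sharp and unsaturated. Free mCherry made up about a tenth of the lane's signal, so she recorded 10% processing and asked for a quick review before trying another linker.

Probe the same extracts with anti-GFP, which recognizes YFP, before giving up on this linker. For each antibody separately, divide the product signal by the sum of product and full-length signals. If the answers disagree, at least one is biased.

Her calculation assumes that mCherry gives the same signal whether free or fused. The free protein can be detected so poorly that the estimate comes out five to nearly ten times too low, even with sharp, unsaturated bands. Half or more of her fusion could already be processed.

If she can prepare fully cleaved and uncleaved material, she should run equal molar amounts beside the extracts. Dividing the cleaved standard's mCherry signal by the uncleaved standard's gives k. The corrected fraction is then P/(P + kU), where P and U are her free and full-length signals. She should confirm it without transfer, for example by scanning a native gel for fluorescence.

Evidence for this bias is limited, so she needs her own k. Meanwhile, her record should read, "Free mCherry is 10% of the signal, and processing may be much higher."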